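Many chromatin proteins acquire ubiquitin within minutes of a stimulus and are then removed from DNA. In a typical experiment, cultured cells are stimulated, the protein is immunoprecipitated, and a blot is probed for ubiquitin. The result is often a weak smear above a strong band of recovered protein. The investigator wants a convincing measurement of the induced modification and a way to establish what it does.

Establish the response without inhibitors first. Although blocking removal in advance seems certain to strengthen the smear, pretreatment with either a proteasome inhibitor or a p97/VCP inhibitor can greatly weaken it. The probable cause is sequestration of ubiquitin in existing conjugates, which leaves little available when the stimulus comes. A protein can thus become more abundant on chromatin while bearing less ubiquitin.

1. Find the peak with a brief time course, lysing under denaturing conditions and digesting with nuclease. For DDB2, a suitable starting point is 15 minutes after 30 J/m² UV-C.
2. Where an inhibitor is necessary, test advance treatment alongside addition at or after stimulation. The later schedule has not been validated and should be adopted only if it improves on vehicle.
3. Pair every treatment with unstimulated cells. Calculate R = ubiquitin signal / recovered target signal, and report R / R(unstimulated vehicle).
4. Measure a second induced substrate and, preferably, unconjugated ubiquitin. Suppression of both substrates points toward a shared supply problem.
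5. Test function by expressing a ubiquitylation-deficient mutant in knockout cells, beside a wild-type rescue. Confirm that its other activities survive, including complex assembly and modification of other substrates if it belongs to a ligase. A knockout alone removes all these activities together.
6. Apply the inhibitor to the mutant cells. Any further change indicates an effect beyond the target's own ubiquitylation.

The basis for this caution is narrow: it concerns DDB2 and XPC in whole-cell material after hour-long pretreatment, with depletion inferred and no general effect size known. Findings also vary among laboratories, so make the comparison in step 2 before relying on a drug in any new system. Shorter exposures, later harvests and chromatin fractions may give other answers. Both drug classes remain useful for blocking extraction or degradation and for enriching continuously ubiquitylated proteins.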